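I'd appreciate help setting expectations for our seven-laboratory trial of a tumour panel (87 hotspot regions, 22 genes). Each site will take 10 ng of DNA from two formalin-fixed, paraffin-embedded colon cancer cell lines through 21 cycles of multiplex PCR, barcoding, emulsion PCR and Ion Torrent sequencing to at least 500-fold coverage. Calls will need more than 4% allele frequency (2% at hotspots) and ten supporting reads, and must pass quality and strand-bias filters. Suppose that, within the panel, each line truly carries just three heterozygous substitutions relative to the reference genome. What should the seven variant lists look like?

Amplicon sequencing reports the proportions of the starting molecules that get copied. Ten nanograms holds roughly 3,000 haploid genomes, of which fixation may leave several hundred to a thousand or so amplifiable. A heterozygous substitution is present in about half of them, whereas a formalin-induced C-to-T lesion or an early polymerase error begins in just one. That typically contributes a few tenths of a percent or less, well below your thresholds unless the DNA is severely degraded.

Could all seven sites nevertheless report the same false variant? Random errors would not coincide, so it would take a systematic error tied to the shared primers or chemistry. On Ion Torrent these are mostly insertions or deletions in homopolymers, usually of low quality or biased to one strand, which is what your filters target. An occasional one may survive, but it is unlikely to resemble a clean substitution in half the reads on both strands.

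The seven lists should therefore be essentially identical, with **the same three substitutions for each line, each near 50% allele frequency**, assuming balanced copy number. At 500-fold coverage, that means about 250 supporting reads against your minimum of ten. Read and template sampling should scatter the frequencies over roughly 40–60%, so no site should miss one. Any extra calls should be rare and recognisable as near-threshold changes or homopolymer indels, leaving a consensus of six variants across the two lines.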